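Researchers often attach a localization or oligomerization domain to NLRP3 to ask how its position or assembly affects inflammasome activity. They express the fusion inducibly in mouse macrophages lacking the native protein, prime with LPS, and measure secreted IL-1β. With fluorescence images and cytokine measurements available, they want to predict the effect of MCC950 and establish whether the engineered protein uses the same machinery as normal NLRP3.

Secretion requires pyrin domains to come together and recruit ASC. A fusion could achieve this through its NACHT domain, or its tag could gather pyrin domains directly.

MCC950 seems to distinguish these routes because it targets NACHT. However, it acts by stabilizing the closed conformation, which forced clustering appears to loosen. Both routes can therefore yield a flat curve, even with wild-type sequence and drug supplied before expression. Separating them takes additional tests.

1. Classify the fusion by imaging and by IL-1β release with and without nigericin. Expect a membrane-tethered protein that needs the trigger to be sensitive. Expect one that forms puncta and signals alone to remain near vehicle levels, or to fall only slightly, even at 10 µM. Spontaneous activity is insufficient by itself, since the R258W mutant is sensitive.

2. Vary the mechanism of inhibition. Beside 0.1–10 µM MCC950, run the covalent inhibitors oridonin at 0.5–2.5 µM and RRx-001 at 0.1–0.5 µM. Include the reported ATP-site inhibitor CY-09 at 1.5–6 µM and the deubiquitinase inhibitor G5 at 0.3–1.25 µM. These four should still suppress clustered NLRP3 dose-dependently.

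3. Apply compounds 30 minutes ahead of LPS and inducer, and sample after about 11 hours. Compute 100 × treated/vehicle separately for every construct.

4. Exclude inactive drug by showing that MCC950 inhibits nigericin-stimulated wild type and also R258W, which shares the trigger-free schedule.

5. Exclude effects on priming, viability or downstream steps by retaining only doses that spare a trimerized pyrin domain.

6. Test the need for ATP binding with a Walker A mutation in the fusion.

A fusion that resists MCC950, responds to the others and needs ATP binding still signals through NACHT. Suspect direct pyrin domain assembly when it resists everything and tolerates the mutation.

Support is limited to a few fusions in immortalized mouse macrophages, with loosening inferred from pharmacology. Human or endogenous NLRP3 needs its own testing.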